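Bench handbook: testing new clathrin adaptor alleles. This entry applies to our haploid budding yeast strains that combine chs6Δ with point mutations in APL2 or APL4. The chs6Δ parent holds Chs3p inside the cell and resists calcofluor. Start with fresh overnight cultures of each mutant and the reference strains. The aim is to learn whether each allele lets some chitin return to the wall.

1. Use synthetic complete agar, because YPD with 50 µg/mL calcofluor can conceal partial suppression.
2. Buffer with 70 mM potassium phosphate, pH 7.0, to prevent dye precipitation.
3. Add calcofluor to 50 µg/mL. Do not substitute YPD with 100 µg/mL, which can inhibit mutants without extra chitin.
4. Check that chs6Δ apl6Δ is inhibited while chs6Δ and chs6Δ apl1Δ are spared, because evidence across backgrounds is lacking.
5. Spot dilutions with and without dye to exclude slow growth.
6. Measure chitin in reproducibly inhibited strains, because sensitivity alone cannot establish restoration.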